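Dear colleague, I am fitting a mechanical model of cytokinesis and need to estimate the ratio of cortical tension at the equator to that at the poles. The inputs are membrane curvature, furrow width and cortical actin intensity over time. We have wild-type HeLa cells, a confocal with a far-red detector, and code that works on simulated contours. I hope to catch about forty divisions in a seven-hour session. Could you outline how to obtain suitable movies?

Your model will interpret every bulge as mechanics, so the choice of probe comes first. Avoid SiR-actin here. It shows furrows poorly and stabilises filaments, and a dose as modest as 100 nM can leave HeLa cells with aggregates and blebs in six hours. Combined with verapamil, it can cause blebbing in under an hour. Both curvature and intensity would be compromised, and the tension ratio with them.

I would use SiR-XActin, which has about a hundredth of the affinity and allows even labelling and normal division. Add it at 1 µM, keep the dish at 37°C for two hours, and go straight to the microscope. Use no verapamil, and supplement any fresh medium with probe, or the signal will fade quickly.

Before fitting anything, film stained and solvent-only dishes for nine hours and compare their contours in transmitted light, since the supporting evidence is largely qualitative and from the developers. Short-lived polar blebs in anaphase are natural. Blebs that persist throughout rounding suggest an artefact, even when division finishes on time.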